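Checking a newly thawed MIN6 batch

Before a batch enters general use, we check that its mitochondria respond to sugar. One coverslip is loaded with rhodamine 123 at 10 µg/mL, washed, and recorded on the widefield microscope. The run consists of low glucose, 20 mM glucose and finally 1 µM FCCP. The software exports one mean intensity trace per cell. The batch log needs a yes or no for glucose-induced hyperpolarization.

1. Check the additions. Whole-cell traces can mislead when oligomycin dims the quenched mitochondria and imitates hyperpolarization. This run contains no oligomycin, so use the exported traces as usual.
2. Subtract background and divide by the low-glucose baseline, because cells load unequally.
3. Read a fall with glucose as hyperpolarization, because dye leaves the cytosol and is quenched in mitochondria.
4. Confirm a rise with FCCP, which shows that depolarization releases the dye.
5. Log yes if both occur. Omit millivolts, because the assay is uncalibrated.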